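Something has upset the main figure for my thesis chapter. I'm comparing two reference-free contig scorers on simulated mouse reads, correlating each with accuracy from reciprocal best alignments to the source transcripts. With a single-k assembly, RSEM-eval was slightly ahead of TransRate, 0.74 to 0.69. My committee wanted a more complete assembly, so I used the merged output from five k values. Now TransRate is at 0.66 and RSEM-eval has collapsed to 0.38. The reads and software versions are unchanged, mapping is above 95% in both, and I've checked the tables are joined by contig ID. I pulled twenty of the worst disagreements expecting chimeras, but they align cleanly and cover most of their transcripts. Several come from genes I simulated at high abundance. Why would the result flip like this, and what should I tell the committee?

The likeliest cause is redundancy from the merge. Five k values produce several near-identical copies of many transcripts. Both scorers can give an accurate copy a bottom score when its reads are assigned to a twin. Alignment accuracy ignores redundancy, and these contigs can hurt one correlation far more than the other. That fits your clean, abundant outliers, since abundant transcripts tend to assemble at every k.

To check, plot each score against accuracy and look for a band of bottom scores reaching high accuracy. Flag contigs at TransRate's minimum or, as a starting rule, with RSEM-eval impact scores at or below zero. Cluster with cd-hit-est at 99% identity and see whether your twenty and other accurate flagged contigs lost their reads to twins. Then drop contigs flagged by either tool and recompute both Spearman correlations on identical rows. RSEM-eval recovering would support the explanation.

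To test redundancy directly, keep one representative per cluster, remap, rerun both scorers and recompute accuracy, or add duplicates to the single-k assembly.

Reciprocal best matching also allows only one winner per transcript, which may not be the copy RSEM favours. If the gap persists, compare each contig with its best source transcript and summarise per transcript.

Once confirmed, tell the committee that the ranking depends on bottom-scored redundant contigs. Show single-k, merged and deduplicated results as three panels, each with and without flagged contigs. Give flagging rules, contig counts and confidence intervals on the difference between scorers, from a paired bootstrap by gene. The full analysis describes the scores as delivered. The filtered one describes grading among read-supported contigs, but cannot stand alone because it selects on the scores being tested. Name a winner only if both agree.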